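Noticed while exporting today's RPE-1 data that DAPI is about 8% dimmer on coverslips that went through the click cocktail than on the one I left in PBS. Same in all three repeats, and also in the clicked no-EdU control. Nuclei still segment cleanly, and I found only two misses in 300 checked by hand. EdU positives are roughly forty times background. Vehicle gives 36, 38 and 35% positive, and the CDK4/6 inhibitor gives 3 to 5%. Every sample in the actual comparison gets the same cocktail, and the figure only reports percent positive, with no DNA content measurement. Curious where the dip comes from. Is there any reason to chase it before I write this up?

No, go ahead and write it up. Every sample in the comparison gets the same cocktail, segmentation misses fewer than 1% of nuclei, and positives are forty times background. An 8% DAPI dip can't explain a fall from about 36% positive to between 3 and 5%.

The likeliest source is the copper and ascorbate, which generate reactive oxygen species that damage DNA and can slightly reduce DAPI binding. Residual copper may also quench a little fluorescence. Your clicked no-EdU control shows the same dip, which points to the cocktail itself and rules out EdU incorporation or energy transfer to the DNA-bound dye as the explanation.

In the methods, simply state that all compared samples received identical click treatment and that DAPI was used for nuclear segmentation.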